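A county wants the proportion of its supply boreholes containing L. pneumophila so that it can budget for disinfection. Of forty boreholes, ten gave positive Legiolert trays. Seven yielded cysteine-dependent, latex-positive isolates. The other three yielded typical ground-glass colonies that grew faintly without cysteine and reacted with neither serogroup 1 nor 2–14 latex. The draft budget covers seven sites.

The right numerator follows from how an isolate gets counted. Among true L. pneumophila isolates, let a be the fraction growing without cysteine, b the fraction missed by latex, and j the fraction doing both.

Requiring both conventional criteria retains 1 − a − b + j. Accepting either retains 1 − j. Independent errors would make j equal to the small product ab, but one environmental strain can carry both traits. Wherever that strain dominates, even the lenient rule loses most isolates. Subculture cannot recover them, since the faint growth persists.

The deciding test must therefore depend on neither trait. Mark the three sites presumptive L. pneumophila, then use mip qPCR on well fluid or duplicate MALDI-MS, requiring at least one score above 2.00. Either can confirm. Check the seven latex positives too, and try other positive wells before rejecting any site.

With C confirmed and U unresolved sites, the detected proportion lies between C/40 and (C + U)/40. If the seven hold, budget provisionally for seven to ten sites. Do not substitute a borrowed correction factor, because j is poorly known and must be checked locally.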